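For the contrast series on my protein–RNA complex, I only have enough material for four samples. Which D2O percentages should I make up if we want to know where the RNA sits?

I'd make 0, 42, 70 and 100% D2O, assuming neither component is deuterated.

1. At 0%, both components scatter, with the RNA weighted more strongly, giving you the overall shape.
2. At 42%, the protein is nearly matched, so you see the RNA. Count longest here, because the signal is weak and the background high.
3. At 70%, the RNA is approximately matched, so you see the protein.
4. At 100%, the protein dominates with low background, anchoring the other end of the series.

The RNA's position comes from fitting all four together, for example in MONSA. A Stuhrmann plot shows whether it lies towards the inside or outside, although the separation between centres will be less certain.

Calculate the match points from your sequences first, using MULCh or similar. The whole complex usually vanishes around 45 to 60%, so if it matches within about five points of 42%, use 20 to 25% instead. If it aggregates in 100%, use 85 to 90%.

Aim for 3 to 5 mg/mL, dialyse, and keep each dialysate as its blank. To save material, dialyse just the 0 and 100% stocks and mix both samples and blanks from those, checking the compositions by transmission. Afterwards, run SAXS on the recovered 0% sample, which effectively gives you a fifth contrast.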